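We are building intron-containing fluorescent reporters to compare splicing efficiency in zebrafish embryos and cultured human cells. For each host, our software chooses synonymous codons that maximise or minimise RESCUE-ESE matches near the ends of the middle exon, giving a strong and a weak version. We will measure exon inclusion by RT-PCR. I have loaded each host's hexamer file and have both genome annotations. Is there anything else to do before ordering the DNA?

Optimising against the host's own hexamers is customary, but it assumes that both files describe enhancers equally well. The zebrafish file is dominated by C-rich, A-poor motifs, whereas many verified enhancers are A-rich. It also opposes the amino acid trends at fish exon ends, which are much like ours. Your strong fish construct might therefore be no stronger.

Audit the files before ordering. Start with base composition, examining shared and host-specific motifs separately. Then take each genome's internal exons, trim them to complete codons and split them midway. Fit each amino acid's frequency against position over codons 2 to 34 from each end, with the three sixfold amino acids divided into their two blocks. Count the corresponding codons in every hexamer frame, subtract the mean from random sets at genomic codon frequencies, and divide by their standard deviation. A credible file gives scores whose ranks correlate negatively with the slopes.

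If the fish file fails, design for both hosts with the human set and the small shared set, once they pass that check. Agreement does not prove function, so keep a fish-specific design as a separate construct and compare inclusion directly.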